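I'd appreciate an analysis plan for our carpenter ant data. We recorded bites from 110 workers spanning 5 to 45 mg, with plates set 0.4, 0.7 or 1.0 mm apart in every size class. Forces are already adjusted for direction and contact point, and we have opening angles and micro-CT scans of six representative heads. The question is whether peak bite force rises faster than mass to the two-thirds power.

First find out whether minors and majors peak at the same angle. Minors open wider but could be nearer their own optimum, in which case one shared correction could move your exponent the wrong way.

Model force against angle from each scan, and fit the angle of optimal fibre length to workers of similar mass. Regress those six angles on mass, adopting a common value only if supported. Normalise each curve to its peak, divide every force by the matching fraction, and test the refitted slope against two thirds. This shift has been inferred in just one species, so let your ants establish its direction.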